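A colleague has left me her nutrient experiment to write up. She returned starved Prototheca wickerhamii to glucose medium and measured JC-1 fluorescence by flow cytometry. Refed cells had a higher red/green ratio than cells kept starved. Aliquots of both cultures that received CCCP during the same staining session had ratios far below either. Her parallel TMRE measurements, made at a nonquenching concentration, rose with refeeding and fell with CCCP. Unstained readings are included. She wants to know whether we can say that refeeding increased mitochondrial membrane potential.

A JC-1 ratio shows the direction of a potential change only if the dye responds properly to known depolarization in the cells being measured. That matters in P. wickerhamii, where CCCP can sometimes increase the ratio. With a reversed, flat or absent control, a rise would mean no more than a possible mitochondrial perturbation.

Her CCCP aliquots dropped sharply, though, in both starved and refed cultures under the same staining conditions. The reversal is absent here, and the species name alone is no reason to discard a working assay. TMRE points the same way and passed its own uncoupler control, so the confirmation is already in hand.

I will do the usual analysis. For each replicate, I will subtract the unstained background, calculate R = red/green, and report R(refed)/R(starved) with its spread. The figure will show the CCCP and TMRE data beside the main comparison. Then I will tell her yes, and write that refeeding increased mitochondrial membrane potential relative to continued starvation.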